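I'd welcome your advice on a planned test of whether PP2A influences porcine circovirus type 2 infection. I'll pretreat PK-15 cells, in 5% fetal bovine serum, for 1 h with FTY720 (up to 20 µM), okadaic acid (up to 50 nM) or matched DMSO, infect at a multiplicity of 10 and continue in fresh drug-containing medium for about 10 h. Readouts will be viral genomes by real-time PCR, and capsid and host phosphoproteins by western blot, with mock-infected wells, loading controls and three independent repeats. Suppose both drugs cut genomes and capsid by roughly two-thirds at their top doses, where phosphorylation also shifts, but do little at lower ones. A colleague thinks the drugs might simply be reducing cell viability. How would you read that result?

A short drug-and-infection assay works best with a fast-growing virus in cells that tolerate the treatment. It assumes that the cells remain healthy and that the signal comes mainly from new viral synthesis. Both assumptions are doubtful here.

PCV2 has no polymerase of its own and depends on host S-phase machinery, so even sublethal arrest can suppress it. FTY720 is a cationic amphiphile that commonly injures cultured cells at roughly 10–20 µM, and 5% serum provides less protective binding than 10%. Okadaic acid at 50 nM for 11 hours can cause rounding, detachment and apoptosis. Such effects could readily account for a two-thirds reduction. Equal protein loading corrects for lost material but not for sick survivors, and stressed cells also change their phosphorylation.

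The pattern adds to this concern. FTY720 is used to activate PP2A, whereas okadaic acid inhibits it. A virus could require finely balanced activity, but matching reductions from opposing drugs, only at potentially toxic doses, are more simply explained by injury.

PCV2 is also slow, with a cycle of roughly 24–36 hours. At 10 hours and a multiplicity of 10, much of the DNA and capsid may be inoculum. Lower signals could therefore reflect reduced uptake or loss of virus-bearing cells.

The colleague's explanation is the likeliest reading, and this result would not establish a role for PP2A. Both drugs should first be titrated in mock and infected PK-15 cells, using the same serum and exposure, with attached cell counts, ATP and an apoptosis marker. Only doses that preserve viability and cycling while measurably changing PP2A activity are interpretable. A post-adsorption sample would define input virus, and a later harvest, with toxicity rechecked, would show replication. If no such dose exists, partial PP2A knockdown with rescue is the better test.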